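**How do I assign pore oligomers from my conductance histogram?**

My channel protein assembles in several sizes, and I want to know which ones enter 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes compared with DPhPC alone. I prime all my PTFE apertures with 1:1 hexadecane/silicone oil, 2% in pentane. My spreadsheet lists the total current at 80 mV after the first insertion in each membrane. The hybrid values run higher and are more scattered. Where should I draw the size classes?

**Best answer**

The standard move is to divide each current by the voltage and bin the results, but that counts any leak as part of the pore. Your two groups probably have unequal leaks despite their matching preparation. Silicone oil in the primer is reported to make this hybrid leaky, while DPhPC tolerates it. Both seal with hexadecane alone. Oligomers may differ by only a few tenths of a nanosiemens, so a modest leak can put a pore in the wrong class.

I would repeat the recordings as follows. The first two steps matter most.

1. Use a chamber and film that carry no silicone residue. Breaking and refolding a membrane leaves the old oil in place.
2. Prime with one drop of 4% v/v hexadecane in pentane for both groups, and allow about two minutes for drying.
3. Add buffer, followed by your blend at 5 mg/mL in pentane, or DPhPC for controls.
4. Lower and raise the buffer past the aperture, then leave the membrane for five to ten minutes.
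5. Measure capacitance, because a plug of oil can pass for an excellent seal.
6. Before adding protein, obtain G = [I(V) − I(0)]/V from steady readings. Aim under 0.1 nS, which is 8 pA at your voltage.
7. Add protein, divide each insertion's current step by the voltage, and build a separate histogram for each composition. Draw the class boundaries between the peaks.

The distributions may still differ, because hybrids can preferentially admit a smaller form of a pore. A leak could conceal that shift or even appear to reverse it.

The oil effect has been described only qualitatively, for one short copolymer in 150 mM NaCl on apertures near 100 µm. To establish it for your materials, measure several independent pore-free membranes of each type with each primer. Extra conductance restricted to hybrids on the silicone mixture indicates incompatibility.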